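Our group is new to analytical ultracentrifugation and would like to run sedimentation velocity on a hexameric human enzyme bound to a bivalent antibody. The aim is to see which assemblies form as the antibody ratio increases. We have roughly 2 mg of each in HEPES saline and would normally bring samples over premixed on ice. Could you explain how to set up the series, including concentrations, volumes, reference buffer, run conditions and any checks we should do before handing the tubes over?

I'd hold the enzyme at about 0.3 mg/ml and add 0.25, 0.5, 1, 3 and 6 antibodies per hexamer, alongside each protein alone. Those seven samples fill an eight-hole rotor. Prepare 450 µl each for 400 µl loads in 12 mm cells. For a 300 kDa hexamer and IgG, this uses about 1 mg of each. Aim for a total A280 of 0.2 to 1.0, using interference optics or 3 mm cells for stronger samples.

Gel filter both proteins, then dialyse them together against your HEPES saline. Bring 20 ml of dialysate as the reference, and avoid glycerol and DTT.

Bivalent antibodies can crosslink hexamers into precipitates, especially near three per hexamer, so test small mixtures on ice first for as long as you plan to store them. Compare A280 before and after a ten minute cold spin. If you lose more than about 10%, dilute further or mix at the facility. Otherwise, premixing on ice is fine. Some multivalent complexes precipitate only in the cold, so if a mixture clouds, warm an unspun portion to room temperature. If it clears and passes the spin test there, keep the mixtures off ice. A Fab control shows binding without crosslinking.

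Run at 20 °C and 30,000 rpm after one to two hours of temperature equilibration, scanning continuously from the start for six to eight hours. Fit c(s) distributions in SEDFIT, with buffer density and viscosity from SEDNTERP. Repeat one ratio threefold diluted, since shifting peaks suggest exchanging assemblies whose stoichiometry cannot be read directly from peak position.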